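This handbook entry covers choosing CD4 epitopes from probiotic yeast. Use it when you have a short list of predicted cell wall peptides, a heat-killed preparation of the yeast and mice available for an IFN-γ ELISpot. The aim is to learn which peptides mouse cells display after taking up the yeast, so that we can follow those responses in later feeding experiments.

1. Immunize each group with one peptide in adjuvant, keeping adjuvant-only controls. This expands rare cells, whereas yeast immunization may leave each specificity too scarce to count.
2. On day 12, restimulate CD4 cells plus irradiated naive splenocytes with peptide, killed yeast or medium. The yeast wells test natural processing.
3. Subtract medium counts, and require both responses to exceed the controls. Peptide recall alone establishes only immunogenicity.
4. Titrate the yeast and confirm the responses in fed animals, because this design is borrowed from limited bacterial work.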